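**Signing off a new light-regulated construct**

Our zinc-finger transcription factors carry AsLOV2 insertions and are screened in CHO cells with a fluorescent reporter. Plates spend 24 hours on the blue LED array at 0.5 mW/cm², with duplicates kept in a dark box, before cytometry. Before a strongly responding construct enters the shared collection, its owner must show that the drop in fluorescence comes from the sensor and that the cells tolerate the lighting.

A quick check with C450V alone could wrongly blame the lamps and reject a good switch. After a day's exposure, C450V and I532E/A536E may each retain about twentyfold switching when the parent exceeds a hundredfold.

1. **Clone Q513L first** (full-length phototropin numbering). It interferes with signal transfer to the Jα helix, whereas cysteine substitutions, including C450A, only prevent the adduct.
2. **Plate it with the parent and the insertion-free factor, both lit and dark.** Use 0.5 mW/cm² for all 24 hours, because a shorter test could miss residual responses.
3. **Keep the parent's full detection range.** Any conventional mutants you include may shift tenfold or more.
4. **Calculate (dark − background)/(light − background).** Measure background in plain CHO cells, since autofluorescence compresses ratios.
5. **Require a ratio near one and output like the dark parent's.** Dead protein also ignores light.
6. **Consult the insertion-free wells before blaming phototoxicity.** If they hold steady, a responding mutant is probably still switching.
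7. **Repeat this for every new fusion.** The evidence is narrow and laboratories disagree, so Q513L may not always lock.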